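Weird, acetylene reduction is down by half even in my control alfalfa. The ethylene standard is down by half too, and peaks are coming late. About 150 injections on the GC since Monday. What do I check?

Change the inlet septum first. After 150 injections it is probably leaking, which loses sample and reduces column flow, giving small, late peaks. Since the standard fell equally, your alfalfa is probably fine.

Cool the inlet and oven, release the inlet pressure, and fit a new septum without overtightening. Clear any crumbs from the liner, restore flow, and inject the standard three times once everything is stable. If retention time and area return to Monday's values, you're done.

If peaks are still late, check the cylinder pressure and the flow and oven settings, then test the column fittings with a leak detector and measure the actual carrier flow. If timing recovers but areas stay low, try another gastight syringe and a fresh standard, then check the FID hydrogen and air flows.

You can provisionally correct affected samples against standards run close in time, but leaks vary between injections, so rerun any gas you saved. If incubations are running now, draw their headspace into evacuated vials at the planned time. Changing the septum every 50 or so injections and using a side-port needle should prevent a repeat.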